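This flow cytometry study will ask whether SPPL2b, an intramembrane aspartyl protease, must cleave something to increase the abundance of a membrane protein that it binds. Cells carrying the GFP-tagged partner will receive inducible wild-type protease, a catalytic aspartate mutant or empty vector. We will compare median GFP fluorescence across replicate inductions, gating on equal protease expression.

Fluorescence reflects how much partner accumulates, whether through binding or cleavage, and an aspartate mutation can disturb both. In overexpressed SPPL2c, such mutations weaken Frey binding and abolish its increase, presumably by leaving it unprotected, while an inactive PAL-motif mutant still increases it.

In case SPPL2b does likewise, we will add a PAL mutant retaining both aspartates and verify its inactivity on a known substrate. If both mutants lose the increase, we will check binding before favoring cleavage. If either inactive mutant keeps it, we will score the increase as independent of proteolysis.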